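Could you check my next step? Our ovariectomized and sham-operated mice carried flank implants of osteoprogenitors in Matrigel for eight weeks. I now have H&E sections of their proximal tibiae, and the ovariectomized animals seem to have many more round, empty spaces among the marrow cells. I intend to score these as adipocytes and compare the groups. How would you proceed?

Your sections come from native tibiae, far from the implants. Within a Matrigel graft, persisting gel can imitate fat, making perilipin and lipid stains necessary. No gel was placed in these bones, so your reading is sound.

Define a fixed region below the growth plate and score it blind to surgery. Outline the smooth, thin-walled spaces as adipocytes, skipping vessels and tears. Divide their combined area by the marrow area, average several levels for each mouse, and compare those averages between groups. Your existing H&E slides are sufficient.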